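**Input bias in averaged ChIP-seq profiles**

At intronic CTCF sites downstream of exons in human and mouse cells, averaged RNA polymerase II ChIP-seq reads rise two- to threefold because these sites are already over-represented in input chromatin. Anyone comparing ChIP only with unbound control sites sees what looks like polymerase pausing. The bump survives deduplication and mappability correction, and a sparse IgG library can look flat despite it. Why input rises isn't established, though accessible chromatin may fragment more readily.

Any ChIP samples its starting chromatin, so uneven representation can mimic binding. The size and direction of the bias vary with site class and may vary with chromatin preparation. Input rises at transcription start sites, for example, but dips at polyadenylation sites.

Profile input at both test and control sites for every new dataset and site class. Use input made with the same protocol and sequenced to similar depth, which costs a little analysis or one more library. Plot ChIP and input separately, then compare non-duplicate ChIP reads per non-duplicate input read. This removes the intronic CTCF bump while preserving the polymerase peak at transcription start sites, which nascent transcription (GRO-seq) independently confirms as real.

One workable test pairs each site with an unbound position in the same transcript, equally far from a splice site. In each bin, apply Fisher's exact test to summed ChIP and input counts at test and control sites. Estimate the false-positive rate by shuffling test and control labels until the cumulative fraction of P-values below 0.01 changes by less than 0.001 for 10 consecutive iterations.

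Dividing by input might hide a weak real signal, although nascent transcription in mouse fibroblasts also shows no peak at these CTCF sites. If your conclusion concerns pausing, look for a coincident sense-strand GRO-seq peak.

Exceeding input does not establish occupancy, because input cannot capture bias added during immunoprecipitation. Sites where many factors appear bound, often active promoters, can show enrichment even without the target protein, so promoter enrichment alone does not establish antibody specificity. Mock ChIP can exceed input at highly transcribed yeast genes, and depleted input can create false enrichment, as in *Plasmodium* heterochromatin. Mock or IgG controls help but can miss these artifacts.

If input is missing, mismatched or sparse, call the bump read accumulation of undetermined origin. If input rises as much as ChIP, report no detectable enrichment beyond input, which does not exclude binding at a few loci. If input dips while ChIP stays flat, suspect false enrichment. If ChIP rises more than input, claim occupancy only after an independent assay confirms it or the enrichment disappears using the same antibody in knockout or untagged cells.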